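People dissect mosquito guts to estimate how many insects will become infectious with malaria. They count parasite cysts. But the parasites must still reach the salivary glands, and in the heat many never do, possibly because the cysts fail to burst. The general trouble is that counting at an early stage credits you with everything that fails afterwards.

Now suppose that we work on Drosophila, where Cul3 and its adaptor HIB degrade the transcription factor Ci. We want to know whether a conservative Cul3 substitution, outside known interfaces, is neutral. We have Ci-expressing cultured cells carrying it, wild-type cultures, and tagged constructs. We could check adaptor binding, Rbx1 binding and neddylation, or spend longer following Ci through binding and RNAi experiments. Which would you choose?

The first option counts cysts. It tells us that a ligase has formed, whereas our salivary gland, the destination, is Ci being destroyed. If something breaks between them, we will wrongly pronounce the allele harmless.

In human CUL3, a similarly mild, remote substitution can leave those three checks normal and still impair degradation, apparently because the adaptor holds its substrate more weakly. The evidence is slim, and for flies it gives us only a reason to look.

So take the second option. Establish that wild-type Cul3 lowers Ci, and compare the variant at matched expression. Block the proteasome briefly, pull down HIB, and measure Ci per HIB with vector, wild type and variant. Then deplete Cul3 and HIB separately in both kinds of cell, confirming the knockdowns. If the variant ligase is doing its job, removing it should make Ci rise.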